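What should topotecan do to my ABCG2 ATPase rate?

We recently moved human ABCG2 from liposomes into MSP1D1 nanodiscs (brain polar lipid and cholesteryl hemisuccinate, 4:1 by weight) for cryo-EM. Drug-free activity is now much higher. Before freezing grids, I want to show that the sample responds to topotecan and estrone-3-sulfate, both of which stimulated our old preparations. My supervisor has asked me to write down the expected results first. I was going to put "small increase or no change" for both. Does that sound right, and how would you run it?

Base each prediction on that compound in that membrane system. For your discs, write "topotecan below the drug-free rate, estrone-3-sulfate above it." Carrying over the liposome expectation could make you discard a good sample.

Your guess treats the high basal rate as a ceiling, but the rate can move either way. Think of it as v = (1 − f) × v_empty + f × v_loaded, where f is the proportion cycling with drug. In liposomes, the empty cycle is slow enough that both substrates improve on it. In discs, it overtakes the topotecan cycle while remaining slower than the estrone-3-sulfate cycle. The likely reason is that hydrolysis needs the nucleotide-binding domains to close, which squeezes the drug cavity, and the larger topotecan slows that movement.

I would run it like this:

1. Use one preparation for vehicle, topotecan, estrone-3-sulfate as your known stimulator, and an inhibitor such as Ko143. Start with 50 µM substrate, 2 mM ATP and 10 mM MgCl₂ at 37 °C.
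2. Run a concentration series to find how large each effect is.
3. Assemble a fresh batch of discs and see whether the directions hold.
4. Assay proteoliposomes alongside them, and report specific activities as well as percentages of basal. Discs slowed by topotecan can still outpace liposomes stimulated by it.
5. Before labeling any compound a substrate or a pure inhibitor, measure its own transport in sealed vesicles. Blockers also compete with labeled substrates, so competition will not settle it. Hydrolysis will not give you flux either, as roughly twenty ATP may be used for each molecule carried.

Do take the repeats seriously, because the evidence covers few substrates and little batch variation. Slower closure is an interpretation of structures, and size alone will not predict another drug. If your liposomes contained cholesterol, you also changed the sterol, so avoid attributing everything to the scaffold.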